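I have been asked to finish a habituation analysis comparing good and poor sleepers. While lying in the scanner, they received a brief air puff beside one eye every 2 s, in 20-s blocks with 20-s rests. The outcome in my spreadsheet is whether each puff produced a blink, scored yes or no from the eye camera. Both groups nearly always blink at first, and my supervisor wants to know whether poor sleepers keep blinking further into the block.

In BOLD recordings, brief stimuli leave undershoots that sum across a block, so equally habituating groups can reach different plateaus. With this timing, I would have to account for the post-block dip if I were analyzing the brain signal.

My outcome, however, is a blink seen on video. It has no negative tail to subtract from later scores. I will simply calculate each person's blink proportion for the first three puffs minus that for the last three, averaged over blocks, and compare groups. A reliably smaller drop indicates less blink habituation.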